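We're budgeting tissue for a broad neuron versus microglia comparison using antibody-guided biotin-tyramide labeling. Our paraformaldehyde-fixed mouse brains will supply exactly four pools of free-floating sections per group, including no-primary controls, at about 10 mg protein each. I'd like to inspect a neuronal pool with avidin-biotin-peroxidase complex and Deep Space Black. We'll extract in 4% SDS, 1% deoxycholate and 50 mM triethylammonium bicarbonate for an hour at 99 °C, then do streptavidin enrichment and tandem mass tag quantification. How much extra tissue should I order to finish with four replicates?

Budget no extra tissue, because the inspected pool can still be a replicate. With your input and hot SDS extraction, expect its profile to resemble those of unstained pools. Replacing it would spend mice over presumed interference.

Do stain one pool in every group, including the no-primary control, so that treatment is balanced. Then lyse and enrich all twelve alike, giving each its own randomized channel. Experience with this is still sparse, so confirm that each stained pool matches its unstained counterparts, and keep it as your fourth replicate.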